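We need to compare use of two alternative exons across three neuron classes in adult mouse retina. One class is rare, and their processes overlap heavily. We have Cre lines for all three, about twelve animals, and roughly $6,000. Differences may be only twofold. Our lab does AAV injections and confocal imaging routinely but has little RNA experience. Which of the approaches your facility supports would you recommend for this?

I'd use a Cre-dependent, two-color splicing reporter delivered by AAV and measure it in individual nuclei. I don't have the facility's service list, so confirm that they can build and package it. It suits your skills, Cre picks out the rare class, and nuclear fluorophores avoid the overlapping processes.

1. Build a minigene containing both exons and their conserved flanking intron sequence, with each choice producing a different color. Keep the whole cassette under about 4.7 kb, and have the core verify splicing by RT-PCR in cultured cells before packaging.
2. Make a control virus expressing both colors at a fixed ratio, because differences in protein handling between classes could mimic a twofold effect.
3. Use four mice per line, with reporter in one eye and control in the other. Start with about 1 µl intravitreally at 10^12 vg/ml and wait three to four weeks. AAV2 suits ganglion and many amacrine cells, while bipolar cells are harder and photoreceptors usually need subretinal delivery. Pilot one mouse per line first.
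4. Image whole mounts at fixed settings, aiming for 50 or more cells per retina. Compare background-subtracted log ratios with the animal as your replicate, and check that the ratio doesn't track brightness. Four animals should resolve twofold if they agree within about 20 to 25 percent.
5. Confirm the main difference on the endogenous transcript, since minigenes can miss regulation. Reserve part of each retina for BaseScope with junction probes and a class marker.

Allow roughly $3,500 for constructs and virus and $2,500 for validation, subject to quotes.

I'd go straight to BaseScope if the exons won't fit a reporter or a class transduces poorly. Sorting followed by RT-qPCR is better for abundant classes, but the rare one may require pooling your animals. RiboTag avoids dissociation, though background becomes limiting for rare cells. Before ordering, check public full-length retinal RNA-seq data, which may already cover your classes.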